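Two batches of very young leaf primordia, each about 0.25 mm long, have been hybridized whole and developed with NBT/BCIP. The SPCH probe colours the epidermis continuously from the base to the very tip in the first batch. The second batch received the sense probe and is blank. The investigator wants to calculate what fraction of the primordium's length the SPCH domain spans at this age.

Start with how the image forms. Transcripts bind probe, bound enzyme deposits dye, and a position is scored when enough dye accumulates to be seen. Given specific staining, the visible domain therefore lies within the true one.

Let L be primordium length, S the stained span and T the true span. Expression cannot extend outside the organ, so S ≤ T ≤ L. The missed length, T − S, is thus at most L − S.

When stain is confined to the base, L − S is large. Isolated expressing cells may sit unseen in that space, and finding the boundary requires tyramide fluorescence with confocal imaging.

Here the stain reaches from base to tip. Hence S = L, the missed length is zero, and greater sensitivity could not lengthen the domain.

Proceed with the existing preparations. Measure S and L along each midline, calculate S/L, and report the number of primordia examined. The fraction is 1, meaning that the domain spans the full length, although individual cells within it may be negative.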